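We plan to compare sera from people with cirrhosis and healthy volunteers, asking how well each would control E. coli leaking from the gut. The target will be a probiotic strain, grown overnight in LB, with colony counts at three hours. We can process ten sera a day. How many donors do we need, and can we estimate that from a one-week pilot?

A pilot only sizes the experiment for material in the state you piloted. Living things keep the imprint of their recent feeding, and it can determine whether there is any effect to measure. Angiotensin II lowers lipoprotein lipase mRNA in cultured visceral fat from rats fed and sampled at midday, but not from fasted rats, probably because a relay protein runs low. Adding more fasted donors would not fix that.

In your design, the bacteria have the feeding history. If LB makes them easy to kill, both groups' sera could clear them, and you would calculate numbers for a comparison that hides a real difference.

Settle the culture conditions within the pilot. Probiotic E. coli that are killed after LB can multiply in serum after M9 glucose, though nobody knows why. Each day, grow washed starters in LB and in M9 with 0.4% glucose to a matched phase, and test both against sera from both groups. Calculate log₁₀ of final over starting CFU, uncapped, and estimate donor variation separately for each medium. Limited evidence puts mouse fecal cells closer to the M9 cultures, so size the study to answer your question in that arm. If feasible, check a few sera against uncultured fecal cells from singly colonized mice before fixing recruitment.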